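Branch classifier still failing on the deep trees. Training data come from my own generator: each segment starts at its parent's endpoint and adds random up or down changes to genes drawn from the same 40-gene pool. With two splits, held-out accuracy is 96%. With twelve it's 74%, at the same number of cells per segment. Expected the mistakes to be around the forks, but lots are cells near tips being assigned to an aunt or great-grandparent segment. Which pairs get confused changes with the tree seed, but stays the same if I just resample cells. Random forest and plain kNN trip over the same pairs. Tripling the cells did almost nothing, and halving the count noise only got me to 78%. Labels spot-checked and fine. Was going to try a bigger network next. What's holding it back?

Your generator is probably putting different segments in the same part of expression space. With every segment drawing on the same 40 genes, later changes can undo earlier ones, so a tip can drift back onto an ancestor or an aunt. That fits confusions that follow the tree seed and survive more cells and different classifiers. A bigger network is unlikely to help.

To check, take the noise-free means along each segment, normalise them as you do the data, and find the minimum distance between each pair of nonadjacent segments. The confused pairs should be among the closest. You can also assign held-out cells by likelihood under the true generator, averaging over position along each segment. If that scores around 74%, you are already at the ceiling.

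The cleanest fix is to give each segment its own 10 to 20 genes, whose changes its descendants inherit and keep. Twelve binary splits give about 25 segments, so allow 250 to 500 genes. Check that clipping at zero isn't erasing downward changes.

If gene reuse is deliberate, enlarge the pool and redraw any segment passing within a few noise standard deviations of a nonadjacent one, or keep the overlaps and report accuracy against the ceiling. Compare over five to ten tree seeds. The remaining mistakes should then gather at the forks.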